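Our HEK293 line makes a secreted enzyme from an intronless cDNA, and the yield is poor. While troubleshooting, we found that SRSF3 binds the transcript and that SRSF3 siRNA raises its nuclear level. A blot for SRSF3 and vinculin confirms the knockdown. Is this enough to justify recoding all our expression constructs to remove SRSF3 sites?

Not yet, because your siRNA may have weakened nuclear decay itself. In HeLa, removing SRSF3 also reduces the exosome's NEXT adaptor, which can spare an RNA whether or not SRSF3 binds it. Recoding would not reproduce that benefit. HEK293 may differ, so blot treated cells for the NEXT subunits RBM7, ZCCHC8 and MTR4, along with RRP40, beside a control dilution series. If they drop, record the gain as possibly indirect. Then recode one construct and measure its nuclear and cytoplasmic decay without siRNA, since removing the sites could also hinder export.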